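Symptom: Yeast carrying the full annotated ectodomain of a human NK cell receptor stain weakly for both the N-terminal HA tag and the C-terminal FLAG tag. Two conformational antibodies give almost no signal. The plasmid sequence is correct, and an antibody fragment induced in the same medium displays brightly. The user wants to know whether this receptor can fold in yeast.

Check first: The insert may extend beyond the fold. A short hydrophobic stretch beside the membrane, or a retained native signal peptide, can produce this whole pattern. The entire fusion is probably held inside the cell, which would explain why even HA is dim. This construct alone cannot tell you whether the domain folds.

Fix: Compare both ends with a structural model. Make versions with and without each suspect segment, cutting near exon junctions and sparing structural cysteines and required epitopes. Run three independent inductions, setting voltages with the antibody fragment. Divide each geometric mean by that of the trimmed construct. Ratios well below one for both tags indicate impaired display, and still smaller antibody ratios suggest impaired folding. Keep the version with the best binding and display.

If only the tags recover: The fold may also be unstable. Mutagenize the trimmed gene at about three nucleotide changes per copy, and sort for conformational binding relative to display.

Limits: This behavior is documented for one protein and its mechanism is untested, so let your comparison decide.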